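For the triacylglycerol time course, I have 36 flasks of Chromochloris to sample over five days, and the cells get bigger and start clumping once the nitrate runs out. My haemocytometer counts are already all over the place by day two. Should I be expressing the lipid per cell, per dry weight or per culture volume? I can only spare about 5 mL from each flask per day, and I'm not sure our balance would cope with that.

I'd use TAG per culture volume as the primary measure, and add per dry weight at a few time points. Per volume is unaffected by clumping or cell size, provided you sample evenly, and shows directly whether the culture is making TAG. Per dry weight tells you how oily the biomass is, but starch also accumulates during starvation and shifts the denominator. I'd drop per cell, since Chromochloris varies greatly in size and divides by multiple fission, making even good counts hard to interpret.

You're right to doubt the balance. At 0.5 to 2 g/L, 5 mL holds only 2.5 to 10 mg, and you need some of that for lipid. A balance reading to 0.01 mg can manage a few milligrams, but with a 0.1 mg one you want 10 mg or more. Weigh a dried filter ten times to see your real scatter.

Each day, swirl well and sample immediately with a wide-bore pipette. Pellet and freeze 2 mL for lipid, keep 1 mL as a frozen backup, and use the rest for nitrate and biomass. Check that fatty cells aren't floating away with the supernatant, and collect them on glass fibre filters if they are. Add an internal standard such as C17:0 TAG before extraction, and bead beat thoroughly, because the wall toughens with starvation and poor extraction can mimic a plateau.

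For dry weight, take a large sample of the starting culture and 20 to 50 mL from each flask at the final harvest. In between, pool the spare 2 mL from replicate flasks for a treatment average, or grow a few extra flasks to sacrifice. Use preweighed glass fibre filters, rinse off the salts, and dry to constant weight at about 80 °C alongside medium-only blanks. Don't convert from OD750, as the relationship drifts when cells enlarge and clump.

Weigh the flasks before and after each sampling too, so you can correct for evaporation, which otherwise inflates every per-volume value.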